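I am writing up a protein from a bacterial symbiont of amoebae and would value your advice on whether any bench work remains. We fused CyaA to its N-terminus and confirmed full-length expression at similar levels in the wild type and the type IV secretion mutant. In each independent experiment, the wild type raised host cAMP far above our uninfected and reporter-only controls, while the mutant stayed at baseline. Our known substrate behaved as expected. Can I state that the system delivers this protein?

Yes, your data support that statement, and you can write it up with the construct you have.

The position of CyaA becomes a concern when a candidate comes out negative. A reporter at one end can prevent delivery of a perfectly well-expressed protein, so such a result stays inconclusive until the opposite fusion is tested. Your fusion already gives a reproducible signal that disappears without the secretion system. One controlled positive is sufficient, and a failure with C-terminal CyaA would not overturn it.

For the manuscript, plot the individual biological replicates for both strains beside the uninfected, reporter-only and known-substrate controls. Explain how you derived background from those negative controls and how you normalised cAMP. Include the blot, because it shows that the mutant's low reading is not due to a lack of fusion protein. Give the reporter position and sampling time in the legend.

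Describe the finding as secretion-dependent translocation of the fusion under your conditions. Leave the location of the signal open, since establishing that would take separate mapping experiments.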